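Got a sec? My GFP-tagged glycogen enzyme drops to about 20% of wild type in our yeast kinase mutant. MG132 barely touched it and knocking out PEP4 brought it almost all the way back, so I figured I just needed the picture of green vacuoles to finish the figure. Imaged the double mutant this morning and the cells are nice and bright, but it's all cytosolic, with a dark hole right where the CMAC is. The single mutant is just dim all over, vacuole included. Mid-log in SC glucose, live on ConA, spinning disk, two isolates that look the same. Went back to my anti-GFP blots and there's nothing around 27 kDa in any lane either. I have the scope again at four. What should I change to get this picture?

I don't think any setting will get you that picture, because the enzyme probably isn't going to the vacuole. Deleting PEP4 should trap delivered protein inside, yet your rescued protein is cytosolic. Vacuolar turnover also usually leaves free GFP in the single mutant.

I'd consider these explanations, in order:

- Expression has changed, since glycogen genes respond strongly to nutrients and stress. Run qPCR on wild type, both singles and the double at matched OD. If mRNA tracks protein, follow up with a promoter reporter.
- Losing Pep4 indirectly slows turnover. One untested possibility is that altered amino acid pools and TORC1 signaling remove a destabilizing phosphorylation. Compare band mobility in the kinase mutant and the double, with and without phosphatase treatment. A difference that the treatment erases suggests changed signaling. MG132 works poorly in ordinary yeast, so if mRNA is unchanged, run a cycloheximide chase in a pdr5Δ background with and without 50 µM MG132.
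- The double carries a suppressor or another difference, which both isolates could share. Check the kinase genotype and add back PEP4 on a CEN plasmid. If it stays bright, remake it by crossing.

At four, image those four strains and an untagged control with identical settings, and quantify cytosolic and vacuolar signal. If time allows, give some of the double 200 ng/mL rapamycin for three to four hours. Bulk autophagy should put some GFP in the vacuole, which serves purely as a detection control.

Freeze pellets from the same cultures for RNA and protein, and keep this morning's images. For now, the figure shows that deleting PEP4 restores the cytosolic pool, possibly indirectly.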